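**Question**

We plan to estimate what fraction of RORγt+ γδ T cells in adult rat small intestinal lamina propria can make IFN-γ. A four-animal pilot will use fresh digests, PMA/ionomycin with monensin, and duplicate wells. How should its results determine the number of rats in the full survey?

**Model answer**

The calculation would rest on responsiveness in one simplified condition, which understates anything that requires two influences together. For example, light that does nothing to undrugged mice can increase their movement under a dopamine blocker, possibly through arousal.

Here the absent partner may be a cytokine. A pilot near zero would then measure mostly background variation, and extra rats would not correct it.

In the equivalent mouse cells, IL-23 priming reveals otherwise hidden IFN-γ, while IL-12 reveals less, mainly through fewer IL-17 co-producers. For rats this is only a suspicion, so split each pilot preparation between no cytokine, IL-12 (20 ng/mL) and IL-23 (40 ng/mL), treating these mouse doses as starting points. After 3 hours, add PMA, ionomycin and monensin for 3.5 hours. Stain both cytokines, and calculate numbers from between-rat variation under the most effective condition.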